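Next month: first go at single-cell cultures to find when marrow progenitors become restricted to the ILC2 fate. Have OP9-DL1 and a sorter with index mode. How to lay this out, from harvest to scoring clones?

Index-sort across the progenitor stages and find where mixed clones give way to ILC2-only clones. Don't gate on α4β7, which falls as IL17RB appears, or you'll lose late precursors.

- The day before, seed 96-well plates with about 3,000 irradiated OP9-DL1 cells per well.
- Harvest leg and pelvic marrow, deplete lineage-positive cells, and gate lineage-negative, Flt3-negative, ST2-negative cells expressing CD127 and IL18Rα, which persists through commitment. Record α4β7 and CD25.
- Sort single cells expressing PD-1 alone (ILC progenitors), PD-1 and IL17RB (early ILC2 precursors), or IL17RB alone (late), aiming for two plates per stage. Your clones will test how restricted each really is.
- Culture in alpha-MEM with 20% serum, plus IL-7 at 20 ng/ml and SCF at 50 ng/ml, replacing half twice weekly. Omit IL-33, which favours ILC2s.
- At days 10 to 14, score CD45-positive clones for ILC2 (GATA3-high, ICOS-high), ILC1/NK (NK1.1, T-bet) and ILC3 (RORγt) progeny.

Report cloning efficiency and size, since small clones can look falsely restricted. Rehearse one plate first, including common lymphoid progenitors to confirm your conditions support the other fates.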